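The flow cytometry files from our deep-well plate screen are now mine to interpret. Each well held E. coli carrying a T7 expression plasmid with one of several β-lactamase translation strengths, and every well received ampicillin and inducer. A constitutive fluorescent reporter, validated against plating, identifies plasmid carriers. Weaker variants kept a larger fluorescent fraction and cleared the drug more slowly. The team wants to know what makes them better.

Lowering β-lactamase changes both drug survival and the cell's synthesis costs, so carrier fractions from ampicillin wells cannot identify the cause. I will rerun the plate with matching drug-free wells and read it at induction, every few hours and overnight. For each medium, I will subtract the parent's carrier fraction from each variant's. Matching gains would show that prolonged selection is not responsible, while smaller gains without drug would support its involvement. Reduced burden is my working explanation, since selection often lapses early, but cytometry alone will not prove it.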